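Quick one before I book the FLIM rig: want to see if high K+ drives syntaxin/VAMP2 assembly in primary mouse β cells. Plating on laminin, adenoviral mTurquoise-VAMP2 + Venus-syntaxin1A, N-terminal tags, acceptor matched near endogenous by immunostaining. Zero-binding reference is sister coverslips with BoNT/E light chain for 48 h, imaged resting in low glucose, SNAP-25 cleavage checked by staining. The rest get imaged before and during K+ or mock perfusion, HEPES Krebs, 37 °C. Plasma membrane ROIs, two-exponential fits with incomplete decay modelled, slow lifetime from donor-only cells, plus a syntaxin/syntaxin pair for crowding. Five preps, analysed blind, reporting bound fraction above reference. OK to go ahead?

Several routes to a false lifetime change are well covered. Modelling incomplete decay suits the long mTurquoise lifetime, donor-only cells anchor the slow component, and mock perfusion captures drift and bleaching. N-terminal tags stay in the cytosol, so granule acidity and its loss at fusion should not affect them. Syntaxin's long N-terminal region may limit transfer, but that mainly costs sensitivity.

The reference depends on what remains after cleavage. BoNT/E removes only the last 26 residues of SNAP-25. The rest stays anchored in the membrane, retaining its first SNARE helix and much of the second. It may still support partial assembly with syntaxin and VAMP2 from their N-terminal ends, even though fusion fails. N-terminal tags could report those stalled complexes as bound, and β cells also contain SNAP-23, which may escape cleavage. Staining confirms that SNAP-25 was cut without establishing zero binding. How much assembly is there in these particular cells for the toxin to leave behind? Residual binding is a real problem in neuronal boutons, where the two uncleaved SNAREs stay associated, probably with help from the active zone. Here the reference cells are β cells resting in low glucose, without a presynaptic active zone, and 48 hours of block allows old post-fusion complexes to clear.

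Structure alone cannot say whether the remainder is negligible. The limited experimental evidence so far suggests an answer, which is that VAMP2 is almost entirely unbound in resting β cells. Neither truncated SNAP-25 nor SNAP-23 is therefore likely to sustain enough complex to matter. A fast amplitude close to that of the donor-only cells would confirm this without any extra samples. As for the stimulated cells, near-endogenous acceptor levels and the crowding pair address chance proximity, and complexes left after fusion properly count towards total assembly.

Book the rig and run the five preps as designed, with the resting BoNT/E coverslips as the zero-binding reference.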